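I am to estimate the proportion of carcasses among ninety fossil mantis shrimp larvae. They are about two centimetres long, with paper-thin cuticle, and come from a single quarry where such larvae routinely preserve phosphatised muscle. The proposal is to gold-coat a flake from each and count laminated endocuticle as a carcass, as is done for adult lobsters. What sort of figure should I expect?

I notice that the test and the specimens come from opposite ends of the range of shell thickness, and shell is what the test reads. Any yardstick made for one group builds in what is normal there. I remember this from gene delivery: a dose of BaEV-coated vector worked out on ordinary human cells barely touches cells lacking its better receptor, because the calibration took that receptor for granted.

What I would be taking for granted is that a larva strips its inner cuticle before moulting as visibly as a lobster does. If it doesn't, I should get a high carcass figure whatever the true mixture, and overstate larval deaths.

For these animals that is only a suspicion. But thin-shelled fossil prawns can, on modest evidence, keep their finest inner laminae in moults, so that lamination there doesn't even make a carcass likely.

I'll first sort whole larvae by muscle, using visible and 365 nm light, and verify empty ones against spectra of muscle and cuticle from this quarry. I'll note selective carapace loss too, without assuming that larvae moult like prawns. Then I'll image a handful from each group. If the moults are laminated as well, I'll drop the flakes and base the proportion on muscle, reporting uncertain specimens separately.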